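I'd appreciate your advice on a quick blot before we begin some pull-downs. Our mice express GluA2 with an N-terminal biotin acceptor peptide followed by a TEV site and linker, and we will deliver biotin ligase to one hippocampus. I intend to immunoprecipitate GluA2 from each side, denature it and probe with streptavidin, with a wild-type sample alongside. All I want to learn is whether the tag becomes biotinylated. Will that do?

Yes, run it as planned. Cleavage matters when you compare total GluA2 between knock-in and wild type, because the attached tag makes the receptor look depleted and removing it restores the signal. You are asking about biotin on the tag itself, and TEV would cut away the very thing you need to detect.

Look for a streptavidin band at the tagged receptor's size on the ligase side, absent from the other side and from wild type. That shows biotinylation, though not that every molecule is labeled. Keep your samples uncleaved and go ahead.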